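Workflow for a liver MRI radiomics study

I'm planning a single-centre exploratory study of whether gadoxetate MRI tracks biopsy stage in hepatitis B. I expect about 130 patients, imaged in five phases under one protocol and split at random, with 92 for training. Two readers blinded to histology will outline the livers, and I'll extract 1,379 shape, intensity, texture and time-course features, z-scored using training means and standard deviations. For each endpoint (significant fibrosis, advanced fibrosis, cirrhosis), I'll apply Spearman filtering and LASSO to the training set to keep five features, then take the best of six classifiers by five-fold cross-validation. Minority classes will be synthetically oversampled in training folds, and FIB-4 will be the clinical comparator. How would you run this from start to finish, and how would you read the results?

Good discrimination in the roughly 38 held-out patients would mean that the MRI features track biopsy stage. Split first, stratified by stage, and retain features that agree between readers. Repeat scaling, filtering, LASSO and oversampling within each training fold. Choose the classifier, refit on all 92, lock the model and threshold, and test once per endpoint. Report AUC, sensitivity and specificity with confidence intervals, alongside FIB-4 in the same patients.

Could choosing five of 1,379 features and the best of six classifiers fit noise? It could, so expect the winning cross-validation score to be optimistic. However, the test patients take no part in those choices, and a model built on noise would score around 0.5 in them. Their small number limits precision to roughly ±0.15 in AUC, or worse if one class is scarce, so a narrow lead over FIB-4 would not establish superiority.

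The design answers your exploratory question. A held-out AUC around 0.8 or higher, with its interval clear of 0.5, supports MRI tracking that endpoint at your centre.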